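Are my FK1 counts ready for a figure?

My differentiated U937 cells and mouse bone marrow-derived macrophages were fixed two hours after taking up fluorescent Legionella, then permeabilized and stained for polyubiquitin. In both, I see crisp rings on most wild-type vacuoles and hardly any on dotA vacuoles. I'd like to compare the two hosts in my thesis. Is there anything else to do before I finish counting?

Those rings appear because FK1 staining at the vacuole exceeds its staining of polyubiquitin in the neighboring cytosol. Counts therefore depend partly on background, and counting without controls can shortchange a brighter cell type.

You have already passed the key test, since wild type and dotA are easy to tell apart in both hosts. Stay with intact cells. Something like 55–80% positive is normal for these hosts. Pick at least 100 vacuoles per replicate without looking at FK1, and use dotA to set your cutoff.

Labs have mixed experiences with U937 cytosol hiding rings, so do compare the backgrounds in each batch at the same unsaturated settings. A secondary-only slide won't reveal this, because the haze comes from the primary antibody.

Should haze ever bury your wild-type rings, stain isolated vacuoles from both hosts. Break cells gently in cold isotonic buffer without detergent, adding protease inhibitors and N-ethylmaleimide. Spin out nuclei, spin the supernatant onto coated coverslips, fix, and stain with a membrane marker included. Confirm that handling leaves macrophage and dotA scores about the same. For your present samples, that is just an optional cross-check.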